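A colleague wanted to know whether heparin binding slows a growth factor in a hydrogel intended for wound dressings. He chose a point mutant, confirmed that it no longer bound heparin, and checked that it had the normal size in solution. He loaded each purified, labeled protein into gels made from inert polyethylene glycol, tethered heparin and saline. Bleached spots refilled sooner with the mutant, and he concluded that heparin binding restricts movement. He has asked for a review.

Most people would compare the two half-recovery times and attribute the difference to heparin, and here that is right.

The reasoning becomes unsafe in cells or tissue, where a normally assembled mutant may also have lost its grip on a receptor or another slow partner. That second defect can speed recovery and be mistaken for the intended one. Such experiments need a comparison of partner binding between mutant and wild type.

His gels offer only heparin to bind, so there are no cellular partners to test. He has also verified the binding defect in his own protein and excluded a size change.

He should finish in the usual way. For every frame, he should divide the background-subtracted spot intensity by the background-subtracted reference, then normalize to the prebleach mean. With a uniform circular bleach of radius w, the apparent diffusion coefficient is about 0.22w² divided by the half-recovery time. He should report both coefficients with their spread across separate gels. His conclusion stands for this material.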